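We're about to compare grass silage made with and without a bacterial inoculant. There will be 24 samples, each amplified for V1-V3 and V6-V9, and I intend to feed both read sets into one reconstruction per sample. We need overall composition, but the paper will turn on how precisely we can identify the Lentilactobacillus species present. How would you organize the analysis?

Your reads will come from two separate PCRs, and the software will find a mixture of references that fits the counts from both. It does not intersect two candidate lists, so the second region need not shorten a species' list. In a bacterial mock community, two-region reconstruction reduces ambiguity on average while leaving around 40% of species worse resolved than in their better region. Whether natural communities such as silage behave likewise is unsettled, so expect an overall benefit without counting on it for Lentilactobacillus.

Add two computational runs per sample, one for each region, using the joint run's reads, reference collection and filters. In each output, combine groups of the same species, discard species below 0.1% and renormalize. For each target species, gather the candidates from all its groups, rescale their weights p to total one, and calculate exp(−Σ p ln p). Smaller values mean fewer effective candidates.

Compare the treatments using the joint profiles, and tabulate the three ambiguities for each Lentilactobacillus species. Wherever one region beats the joint value, carry both lists forward until Sanger sequencing of isolates settles the identity.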